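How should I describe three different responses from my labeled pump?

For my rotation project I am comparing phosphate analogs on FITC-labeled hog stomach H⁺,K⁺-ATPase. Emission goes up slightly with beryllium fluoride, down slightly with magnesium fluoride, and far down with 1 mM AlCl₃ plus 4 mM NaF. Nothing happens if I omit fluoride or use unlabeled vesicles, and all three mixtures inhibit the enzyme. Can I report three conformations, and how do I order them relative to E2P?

Best answer: These traces arise whenever something changes the dye's brightness. Domain movements do so by roughly 7–8%, but reagents can also dim it independently of conformation. Your aluminum mixture appears to do that strongly, so its drop cannot establish a third state. Neither control brings dye and complex together, and inhibition only shows that the inhibitor acts on the enzyme.

Remove aluminum from your ordering. Make authentic E2P in potassium-free buffer with 5 mM MgCl₂ and 5 mM phosphate, then express this and your other two traces as 100 × (plateau − baseline)/baseline, corrected for drift and dilution. Beryllium fluoride should brighten the sample about as much as phosphate does, whereas magnesium fluoride should move it the opposite way. Use structural work or radiolabeled antagonist binding to place aluminum.

Direct reaction with FITC is only suspected. You can look for interference yourself by giving each full mixture to free dye and denatured labeled vesicles, checking pH because acid dims fluorescein. Don't subtract the resulting quench, as dye on the intact pump may respond differently.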